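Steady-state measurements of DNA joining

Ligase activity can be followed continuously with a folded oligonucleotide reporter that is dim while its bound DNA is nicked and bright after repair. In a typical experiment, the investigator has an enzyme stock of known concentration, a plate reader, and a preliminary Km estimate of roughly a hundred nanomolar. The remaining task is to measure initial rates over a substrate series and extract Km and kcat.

Concentrate the series at about 10–225 nM, using eight levels in triplicate. The customary extension to ten times Km can exceed the range in which a beacon reports promptly. Beyond roughly 300 nM, fluorescence may lag and apparent rates may fall without any slowing of the enzyme.

This boundary has not been established across probes, so include test wells at 300, 600 and 1,200 nM. Read the raw curves and place the cutoff comfortably beneath any delayed rise or reduced rate. Before fitting substrate inhibition, repeat the range with labelled, quencher-free DNA, stop early, and quantify product on a urea gel. Inhibition is credible only if fraction ligated multiplied by concentration also falls. Higher wells are usable when they rise promptly and agree with the gel.

Calibrate sealed and nicked reporter separately, and divide initial slopes by the difference in their signals per nanomolar. Fit the Michaelis–Menten equation and obtain kcat from Vmax/[E], stating the exclusions and that the plateau is extrapolated. When Km lies near or above the boundary, choose gel time courses.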